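Add peroxidase and peroxide to a blend of silk and tissue matrix, and fluorescence should climb as crosslinks form. The matrix has its own glow, however, which drops when the reagents arrive, possibly through oxidation. Crosslinking therefore reads low, even after the starting value is subtracted.

Through a mouse's cleared skull, a calcium indicator brightens when running begins. So can a fluorescent protein that ignores calcium, possibly because narrowing vessels leave less blood to absorb light. In both cases, the specimen contributes to a reading that is credited entirely to the target.

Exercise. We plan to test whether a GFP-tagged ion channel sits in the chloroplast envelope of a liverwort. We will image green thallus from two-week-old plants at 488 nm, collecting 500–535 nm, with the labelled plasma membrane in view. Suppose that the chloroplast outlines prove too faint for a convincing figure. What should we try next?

Solution. More gain or finer resolution would improve the outline without identifying its source. Like the matrix and the blood, the chloroplast has optical properties of its own. Its contribution would add light in a particular place, so we risk polishing a false location.

In leaf cells, chloroplast autofluorescence can form a green ring despite chlorophyll's red emission peak, and higher resolution doesn't remove it. Suspect the same in liverwort.

Image untagged thallus at identical settings, then measure lifetimes at the rim, inside the chloroplast and at the labelled plasma membrane. A true GFP rim should resemble the membrane, typically at 2–3 ns, whereas background is usually shorter-lived. Lacking that hardware, unmix spectra against GFP and unlabelled chloroplasts. Pursue an envelope assignment only if the rim proves to be GFP.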